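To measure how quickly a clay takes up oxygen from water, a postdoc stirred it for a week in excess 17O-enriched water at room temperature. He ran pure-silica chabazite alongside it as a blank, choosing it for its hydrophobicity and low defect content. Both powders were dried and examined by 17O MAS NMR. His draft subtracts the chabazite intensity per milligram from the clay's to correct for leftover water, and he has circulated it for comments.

Subtracting a supposedly inert blank is the usual correction, but it fails here because the chabazite itself becomes labelled. Traces of water enter its pores and trade oxygen with Si–O–Si bonds, however hydrophobic the crystals are. A week of stirring can replace approaching half of its oxygen, though the amount depends on the preparation. Diffraction would give little warning. The subtraction would understate uptake by the clay and could even make it negative.

He should drop the subtraction and quantify each dried solid independently. Mass-normalised, short-flip-angle 17O intensities compared with a standard of known enrichment give the final isotope fraction x, after allowing for oxygen content and with several percentage points of uncertainty. The exchanged fraction is then f = (x − x0)/(xw − x0), where x0 is the solid's starting fraction and xw is the water's.

Triple-quantum MAS excludes mobile water, so it can confirm that his blank carries framework label. Leftover water in the clay needs its own check, such as further drying and remeasurement. Replacing the chabazite with dense silica would require testing that material too.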